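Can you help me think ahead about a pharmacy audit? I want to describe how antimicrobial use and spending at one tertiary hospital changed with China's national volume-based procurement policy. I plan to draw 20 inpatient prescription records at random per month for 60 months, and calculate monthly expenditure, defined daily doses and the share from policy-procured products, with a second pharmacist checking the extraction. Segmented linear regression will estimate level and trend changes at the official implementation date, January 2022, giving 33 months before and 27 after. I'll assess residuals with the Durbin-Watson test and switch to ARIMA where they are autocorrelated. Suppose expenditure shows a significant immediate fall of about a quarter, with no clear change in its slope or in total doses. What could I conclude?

Let's imagine that our conclusion proves wrong despite accurate extraction and well-behaved residuals. What could those checks have missed?

One candidate is the date. Hospitals use up old stock and adopt contracts at different speeds, so prices may not have changed exactly in January 2022. But we have 33 months on one side and 27 on the other. Misplacing a real step by a month or two puts only a few points on the wrong side, which usually shrinks the estimate and leaks a little into the slopes. A borderline p-value could change, but a sustained fall of a quarter is unlikely to be manufactured that way. We also chose the date in advance. Refitting a few months either side should give the same broad picture.

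The other candidate is a coincident change in who was treated, perhaps through COVID disruption or stewardship. Twenty records a month also allows a few expensive patients to move individual points. That scatter is already reflected in our confidence interval, which may be wide. A systematic change would have to be abrupt, persistent and large enough to cut spending by a quarter while leaving doses about the same. Fewer infections or less prescribing would usually lower doses too. A switch away from costly restricted agents could do it, but cheaper procurement is the more direct explanation, and our product records can distinguish them.

We can conclude that antimicrobial spending per sampled record at this hospital stepped down by about a quarter around implementation, with no detectable change in its trend or in the volume used. That points to a lower cost per defined daily dose and is consistent with the policy's intended effect, especially if the procured share rose at the same time. We should report the interval and describe it as a single-hospital association, recognising that modest changes in use could have gone undetected.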